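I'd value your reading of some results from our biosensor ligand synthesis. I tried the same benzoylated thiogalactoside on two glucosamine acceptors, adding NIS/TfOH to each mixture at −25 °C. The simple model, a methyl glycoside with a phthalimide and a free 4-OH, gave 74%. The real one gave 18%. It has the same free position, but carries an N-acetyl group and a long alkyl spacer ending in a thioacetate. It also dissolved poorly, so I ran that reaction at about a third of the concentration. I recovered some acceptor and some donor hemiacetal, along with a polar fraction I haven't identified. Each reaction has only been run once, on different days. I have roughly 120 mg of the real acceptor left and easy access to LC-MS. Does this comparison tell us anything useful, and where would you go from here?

It tells you that the donor and activation can work, but it can't identify the cause, because the nitrogen group, spacer, concentration and day all changed. My best bet is the acetamide, with the thioacetate a close second.

- The 4-OH of N-acetylglucosamine is a notoriously poor acceptor. Amide hydrogen bonding lowers solubility and reactivity, and the amide oxygen can capture donor as an imidate.
- NIS/TfOH added to the mixed partners can probably attack the thioacetate too, even on a long spacer, consuming both acceptor and promoter.
- Dilution lets trace water compete. The hemiacetal fits this, but any failed coupling can give it on workup.

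Run LC-MS on the polar fraction first. Loss of 42, a disulfide or oxygen additions point to sulfur chemistry. An isomer of your product that reverts to acceptor and hemiacetal in mild acid suggests the imidate, though it may already have hydrolyzed. Check too that the recovered acceptor is intact.

Then run three small model reactions side by side: the original conditions, threefold diluted, and the original plus one equivalent of a simple alkyl thioacetate. If all three work, the acetamide is the likely culprit, and you have spent no precious acceptor.

Try the matching fix on 10 to 15 mg:

- For the acetamide, use 2 to 3 equivalents of donor and warm slowly towards 0 °C or room temperature, which can let imidate convert to glycoside.
- For sulfur damage, activate the donor alone at −78 °C with AgOTf (3 equivalents) and p-toluenesulfenyl chloride (1.0, no excess). Add the acceptor once TLC shows the donor is gone, so the promoter is already spent, then warm to −20 °C. If the activated donor doesn't last or the acceptor precipitates, switch to the benzoylated galactosyl trichloroacetimidate, made from your hemiacetal, with 0.2 equivalents of TMSOTf. Increase the acid if it stalls, since the amide buffers it.
- For dilution, coevaporate with toluene, use freshly activated sieves and aim for 50 mM in dichloromethane, dissolving warm before cooling.

If you stay below about 40%, rebuild the acceptor with N-Troc or phthalimide and a protected alcohol on the spacer. Couple first, convert to the acetamide, and introduce the thioacetate last. That removes both liabilities, and is the route I'd choose if you need more than a few milligrams.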